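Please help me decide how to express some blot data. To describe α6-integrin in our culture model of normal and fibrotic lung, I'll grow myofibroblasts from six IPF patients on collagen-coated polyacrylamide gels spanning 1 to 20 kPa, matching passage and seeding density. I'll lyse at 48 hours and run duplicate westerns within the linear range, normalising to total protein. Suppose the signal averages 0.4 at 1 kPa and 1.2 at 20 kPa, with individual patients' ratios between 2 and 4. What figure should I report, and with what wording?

Dividing 1.2 by 0.4 gives me threefold, and every patient moves in the same direction, so I want to see whether anything could distort a ratio that large.

Could the coating inflate the total protein? Roughly 20,000 cells per square centimetre at 0.3 ng each give about 6 µg of cellular protein. Bound collagen is probably around a microgram or less over that area, and much of it stays attached during lysis. To create a threefold difference, foreign protein would have to make up about two-thirds of the soft-gel lysate and almost none of the stiff-gel lysate. That is implausible for rinsed cultures.

Is 48 hours enough? Cells spread and respond mechanically within hours, while integrin turnover takes roughly hours to a day or so. There is time for abundance to change, and stating the time point avoids claiming a steady state.

I also wonder about the gels, since changing their formulation alters pore size and possibly collagen attachment along with stiffness. The pores are roughly nanometres to tens of nanometres across, against cells tens of micrometres wide, so the cells meet a collagen-coated surface in both cases. Subtle differences in anchoring are possible, but I would expect a twentyfold stiffness change across the range fibroblasts sense to dominate. In any case, the aim is to describe this culture model, and the measured ratio holds for these gels either way.

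I would report about threefold: “In lung myofibroblasts from six IPF patients cultured for 48 hours on collagen-coated polyacrylamide gels, α6-integrin protein was approximately threefold as abundant at 20 kPa (fibrotic-like stiffness) as at 1 kPa (normal-like stiffness), with mean signals of 1.2 and 0.4 after normalisation to total protein and individual ratios of 2 to 4.” I would show each patient's paired values alongside it.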